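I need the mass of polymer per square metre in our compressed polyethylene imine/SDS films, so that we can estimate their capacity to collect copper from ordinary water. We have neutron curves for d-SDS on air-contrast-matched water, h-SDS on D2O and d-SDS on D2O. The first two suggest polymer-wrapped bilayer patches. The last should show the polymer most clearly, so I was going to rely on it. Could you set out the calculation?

A loading taken from that last curve could miss the polymer carried by patches in your other films. With d-SDS on D2O, coverage can be undetectable even when two other contrasts agree on something like 40%. Forcing one coverage on all three could also bias the loading.

Settle the structure first. Simulate each contrast across a range of coverages, starting the last without either the bilayer or its underlying polymer. Fit a common monolayer, including its bound polymer, and common patch thicknesses. Let the bilayer and underlying polymer fractions differ between contrasts and reach zero, keeping them separate only if that clearly improves on a tied fit.

For each composition, sum polymer volume fraction times thickness over the layers and multiply by the polymer's mass density. Nanometres and g/cm³ give mg/m². List the monolayer and patch contributions separately, marking a zero as unresolved.

None of these samples is h-SDS on H2O, so your capacity estimate remains provisional. Compare repeat films of that composition with the other three by ellipsometry before choosing a loading.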